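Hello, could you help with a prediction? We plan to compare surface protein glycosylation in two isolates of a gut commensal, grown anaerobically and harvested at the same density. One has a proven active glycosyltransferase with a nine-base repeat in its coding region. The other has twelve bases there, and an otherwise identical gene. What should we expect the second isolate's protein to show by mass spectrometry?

Thanks for asking. All you know about the second isolate is that it clears the first hurdle, and that tends to flatter anything with more hurdles ahead. Cytomegalovirus treated with one entry inhibitor binds cells normally on ice, yet fewer particles stay at body temperature, possibly because the cold tests only initial tethering.

Your first hurdle is staying in frame. The later one is transferring sugar with an additional amino acid in the enzyme. If you assume success, you could mistake a missing sugar for a failed preparation.

There is a precedent in a bacterial phosphorylcholine transferase, where one extra glycine codon eliminates detectable modification. The cause is unknown, and one enzyme gives only grounds for suspicion about yours. So record twelve as "in frame, function unresolved". Run it beside the nine-base isolate and a frameshifted control, and obtain several independent twelve-base isolates if you can. Recheck the repeat in each harvested culture, and confirm that the acceptor protein is present. Call twelve ON if the sugar consistently appears, and OFF if it is consistently undetectable.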